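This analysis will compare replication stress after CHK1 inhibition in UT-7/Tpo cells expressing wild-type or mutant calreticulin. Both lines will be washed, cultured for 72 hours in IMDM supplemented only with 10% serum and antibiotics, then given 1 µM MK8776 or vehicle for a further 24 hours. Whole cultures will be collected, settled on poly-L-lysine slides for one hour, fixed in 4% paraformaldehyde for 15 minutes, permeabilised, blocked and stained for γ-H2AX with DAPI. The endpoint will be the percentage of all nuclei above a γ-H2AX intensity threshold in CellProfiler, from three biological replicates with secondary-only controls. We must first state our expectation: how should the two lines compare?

H2AX is phosphorylated at stalled or collapsed replication forks, but also when DNA is fragmented during apoptosis, which often gives very bright staining. An intensity threshold counts both. That would matter little if both cultures were healthy, but UT-7/Tpo cells depend on thrombopoietin for growth and survival, and this medium has none added. Mutant calreticulin activates the thrombopoietin receptor and supports growth without the cytokine. Wild-type calreticulin does not, and 10% serum is no substitute.

After 72 hours, the wild-type culture will therefore be largely arrested or dying, with another day of deprivation to come. Collecting whole cultures and scoring all nuclei will carry dying cells into the endpoint. We expect substantial γ-H2AX in wild-type cells even with vehicle, and little further response to MK8776 because few remain in S phase. The cycling mutant cells should show a drug-induced rise. Wild-type cells could score as high as or higher than mutants, depending on how many dead cells stay on the slide, but neither ranking would measure a genotype difference in replication stress. Subtracting vehicle values cannot fix this, because only one line is still replicating.

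We will instead keep both lines in thrombopoietin throughout, confirm similar viability before dosing, and add an EdU pulse and cleaved caspase-3 staining. The comparison will then be the rise in γ-H2AX over vehicle among non-apoptotic S-phase cells.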